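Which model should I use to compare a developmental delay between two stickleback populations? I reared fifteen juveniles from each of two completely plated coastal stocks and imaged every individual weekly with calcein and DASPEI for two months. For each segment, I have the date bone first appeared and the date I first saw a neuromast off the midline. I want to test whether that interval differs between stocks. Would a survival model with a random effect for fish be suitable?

Validate the neuromast dates before fitting anything. DASPEI is said to lose reliability when a stickleback is stained repeatedly, and overlooking a new neuromast lengthens your interval. A survival model cannot tell that apart from a true delay using these records. Your bone dates should stand, as calcein works weekly over this period.

Labs disagree about the problem, and its size and onset are unknown. Test it in both stocks by running your full schedule alongside stage-matched siblings that are each seeing DASPEI for the first time. If the labelling agrees throughout, your individual intervals become defensible.

Otherwise, use two cohorts per stock. One receives only weekly calcein (0.2% for 10 minutes) to establish plate timing. From the other, draw about four unused fish weekly, stain with calcein, and follow one or two days later with a single 15-minute bath in 0.025% DASPEI. Rinse, image and retire them.

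Then compare the proportion of plated segments with off-midline neuromasts at matched plate counts, treating fish as the replicates. This compares relative timing between populations, although it yields no individual delays.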